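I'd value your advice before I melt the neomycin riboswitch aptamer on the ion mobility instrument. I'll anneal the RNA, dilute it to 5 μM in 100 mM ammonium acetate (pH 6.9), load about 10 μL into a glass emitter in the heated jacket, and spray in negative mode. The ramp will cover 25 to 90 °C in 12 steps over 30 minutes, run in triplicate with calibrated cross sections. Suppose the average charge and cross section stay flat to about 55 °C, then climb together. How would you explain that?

A folded hairpin is compact and picks up relatively few charges, whereas an opened strand carries more and stretches out in the gas phase. A plateau followed by a joint rise therefore looks like melting.

I do wonder about holding only 10 μL hot for that long, since evaporation could concentrate the ammonium acetate and loss of ammonia could lower the pH. But the liquid sits in a narrow capillary with very little exposed surface, and it spends only about half the ramp above 55 °C. Even a 20% volume loss would raise the melting temperature by only roughly a degree, and extra salt stabilises the fold, so it would slightly delay your transition. The higher RNA concentration wouldn't matter to a hairpin that folds on its own.

What about pH? Ammonium acetate buffers weakly near neutrality, so some drift towards 6 is plausible on heating. To disrupt the pairing, though, you'd need to approach the protonation of cytosine and adenine, at around pH 4, and acetate buffers strongly before you get there. Neither effect is large enough to create what you describe.

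I'd explain it as thermal unfolding of the aptamer in solution. It stays folded to about 55 °C, then its base pairs open, shifting the population towards extended, more highly charged ions. That temperature marks the onset of melting, with the midpoint further up the rise.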